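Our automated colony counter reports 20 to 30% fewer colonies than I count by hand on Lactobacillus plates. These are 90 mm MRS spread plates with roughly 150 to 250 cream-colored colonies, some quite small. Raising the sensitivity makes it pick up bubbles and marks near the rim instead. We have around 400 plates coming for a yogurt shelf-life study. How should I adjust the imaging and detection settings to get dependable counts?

The counter is probably missing small colonies against the amber agar, so improve contrast and mask the rim before raising sensitivity. I'd work in this order:

- Image with the lid off, the base wiped and no condensation. Try dark-field lighting over a black background, with exposure fixed just below saturation.
- Exclude the outer 3 to 5 mm. A 5 mm band removes about 20% of the area, so check whether an existing mask explains your shortfall. Apply area correction if colonies reach the edge, or spread within the counted area.
- Start with a minimum diameter of 0.2 to 0.3 mm, then raise sensitivity gradually. A roundness filter rejects scratches, while bubbles need a color filter or manual removal.
- Inspect the overlay. Unmarked pinpoints call for a lower size or intensity threshold, while touching colonies counted once need stronger splitting.

If colonies remain too small, incubate another 24 hours and standardize that time. Pour level, bubble-free plates of equal volume and label their sides.

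Before locking the settings, compare about 20 plates with hand counts, aiming for agreement within 10% without consistent bias. Include aged yogurt, since stressed cells form smaller colonies and could exaggerate the decline. If agreement stays poor, correct the saved images manually rather than applying a blanket multiplier.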